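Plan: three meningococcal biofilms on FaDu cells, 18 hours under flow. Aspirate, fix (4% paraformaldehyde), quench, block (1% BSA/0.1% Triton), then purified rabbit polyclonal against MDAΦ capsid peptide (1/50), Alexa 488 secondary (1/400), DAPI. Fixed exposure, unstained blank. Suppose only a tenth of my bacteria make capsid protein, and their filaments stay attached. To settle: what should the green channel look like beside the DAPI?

Let's imagine we get a convincing green image that turns out not to be phage. The unstained blank measures only autofluorescence, so the step it cannot check is antibody binding. Rabbit IgG could recognise other meningococcal antigens, or either antibody could lodge in the matrix.

To change the picture, that background would have to rival the real signal. We have a purified antibody against one peptide, quenched aldehydes, and a BSA and detergent block. Each filament also carries thousands of major coat subunits, concentrating the target at producing cells. Some haze is plausible at 1/50, but bright staining of the other nine tenths is unlikely, particularly if the antibody was purified on the peptide. An identically stained prophage deletion would check this directly.

We might also lose loose upper layers during aspiration. That could shift the fraction of positive bacteria if producers are concentrated there, but attached filaments will be fixed along with the cells that remain, so the basic pattern should survive.

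We should therefore expect DAPI to show the whole dense bacterial population, plus the much larger FaDu nuclei, while green appears as scattered spots, tufts or short strands on and beside roughly a tenth of the bacteria. Most bacteria should have little or no green. Individual filaments are too thin to resolve at their true width and can extend across neighbours, so the green area need not be exactly 10%. A uniform green outline on every coccus would not fit your assumption and would suggest background binding.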